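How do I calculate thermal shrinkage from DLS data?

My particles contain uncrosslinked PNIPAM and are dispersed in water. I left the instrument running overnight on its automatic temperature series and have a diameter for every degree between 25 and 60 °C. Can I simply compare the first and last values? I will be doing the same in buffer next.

That comparison could miss nearly all the shrinkage. These particles end up smaller when heated quickly through their transition, and waiting in water does not remove the difference.

Measure at 25 °C, jump directly to 60 °C at about 10 °C/min or faster, wait roughly 30 seconds and measure again. Calculate 100 × (1 − hot diameter/cold diameter). Use your overnight series only to locate the transition.

In PBS or saline, read promptly, as aggregation can go on for hours. Always state the achieved heating rate, medium and time since heating.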